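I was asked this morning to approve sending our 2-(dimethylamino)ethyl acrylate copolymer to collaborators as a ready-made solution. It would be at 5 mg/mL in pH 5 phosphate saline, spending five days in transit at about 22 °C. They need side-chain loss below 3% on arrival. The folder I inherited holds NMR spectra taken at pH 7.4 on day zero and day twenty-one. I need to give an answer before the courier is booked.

Those two spectra average away the fast start, and I cannot divide their rate by 250 for the lower hydroxide. Acid buys only about sixfold initially.

My budget is −ln(0.97) = 0.030 at most. Taking 0.016 per day as a starting estimate at pH 5 gives under two days, so I cannot approve five yet.

I will collect NMR data in the shipping buffer, densely on day one and daily for a week, and fit fast and slow slopes to −ln(fraction intact). Shipment is acceptable only if existing loss plus each rate times its duration stays within budget.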